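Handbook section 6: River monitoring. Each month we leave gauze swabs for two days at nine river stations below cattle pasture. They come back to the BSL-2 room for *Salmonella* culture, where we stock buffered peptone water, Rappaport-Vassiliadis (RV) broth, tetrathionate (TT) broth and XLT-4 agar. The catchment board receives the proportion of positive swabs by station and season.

1. Shake each swab in 100 mL buffered peptone water with 40 mg/L novobiocin at 42°C for 20–24 hours to multiply scarce cells.
2. Transfer 0.1 mL into 10 mL RV (42°C) and 1 mL into 10 mL TT (37°C) to suppress competitors. Streak each onto XLT-4 after 20–24 hours.
3. **On transfer day, also streak the pre-enrichment directly onto XLT-4.** Both broths can miss *Salmonella* that grows on this plate, possibly because water-stressed cells cannot tolerate them. Skipping it may cost a tenth or more of your positives.
4. Incubate plates at 37°C and read at 24 and 48 hours. Purify up to three suspect colonies and confirm by agglutination or PCR, because appearance can mislead.
5. Count a confirmed isolate from any route as positive. Write "not detected" only when the direct plate is negative too.
6. Keep routes constant and log each separately, because months of poor broth recovery can resemble seasonal absence.

The evidence is limited, and gains may differ with RV at 42°C. Check ours monthly by dividing positives missed by both broths by all positives.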